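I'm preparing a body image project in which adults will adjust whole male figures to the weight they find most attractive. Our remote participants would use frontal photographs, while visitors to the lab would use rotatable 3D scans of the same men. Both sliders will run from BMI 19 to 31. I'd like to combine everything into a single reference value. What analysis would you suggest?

Check the two displays against each other first. With young white men's faces, women choose about 1.4 BMI units more in two-view 3D than in frontal photographs. Bodies may show a gap too, though you cannot borrow that number, and your design would entangle it with who visits the lab.

Ask the visitors to adjust both the photographs and the scans in randomized blocks, then average each person's scan-minus-photograph difference. Combine the data if that difference is convincingly negligible. Otherwise, publish a separate reference value for each display.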